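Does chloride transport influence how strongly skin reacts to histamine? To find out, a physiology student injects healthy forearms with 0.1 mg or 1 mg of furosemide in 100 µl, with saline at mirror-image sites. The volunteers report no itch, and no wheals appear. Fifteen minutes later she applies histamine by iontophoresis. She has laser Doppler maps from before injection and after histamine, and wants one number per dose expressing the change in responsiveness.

Start from what gets counted. A pixel joins the flare when it belongs to the connected patch exceeding the site's baseline mean plus two standard deviations. This rule admits any vasodilation, including that which produces no itch or wheal.

Suppose injection contributes b, furosemide f, histamine h, and altered responsiveness k. At a common delay, the four possible areas are as follows.

- Saline alone gives A₁ = b.
- Furosemide alone gives A₂ = b + f.
- Saline with histamine gives A₃ = b + h.
- Furosemide with histamine gives A₄ = b + f + h + k.

Her comparison, A₄ − A₃, equals f + k. With b near 3 cm², and f around 3–4 cm² at 1 mg and smaller at 0.1 mg, she could see a dose-dependent enlargement even when k is zero.

She must therefore also measure A₁ and A₂ in each volunteer, giving k = (A₄ − A₃) − (A₂ − A₁).

The derivation assumes that areas add, which overlap can violate. Other groups' results are mixed, so determine f yourself before relying on these rough sizes.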